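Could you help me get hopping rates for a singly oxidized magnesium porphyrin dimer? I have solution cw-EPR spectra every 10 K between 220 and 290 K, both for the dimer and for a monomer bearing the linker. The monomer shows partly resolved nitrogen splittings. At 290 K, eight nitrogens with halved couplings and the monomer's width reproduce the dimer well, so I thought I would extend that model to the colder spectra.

Spectra like yours arise when nitrogen splittings sit on top of many unresolved proton splittings. Hopping averages both, narrowing the proton envelope, while its finite speed adds broadening. These effects can cancel, so your warm fit establishes neither fast exchange nor unimportant protons, and nitrogen-only exchange simulations may still fail.

1. Record ¹H ENDOR of both frozen solutions, for example Q-band Mims at 80 K. Matching spectra support using the monomer's couplings.
2. Simulate the ENDOR to test DFT couplings, since DFT can put excess spin on the linker.
3. Exchange the largest isotropic proton couplings alongside nitrogen, with each nucleus coupled only while its ring carries the spin.
4. Refit the monomer's residual width at each temperature with this model and negligible exchange. The old width already contains those protons.
5. Hold the new widths fixed and fit only the dimer's rate.

Compare monomer and dimer near-infrared bands too, because this model does not cover coherent delocalization. Experimental support for the approach is narrow, so check how much omitting protons changes your rates.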